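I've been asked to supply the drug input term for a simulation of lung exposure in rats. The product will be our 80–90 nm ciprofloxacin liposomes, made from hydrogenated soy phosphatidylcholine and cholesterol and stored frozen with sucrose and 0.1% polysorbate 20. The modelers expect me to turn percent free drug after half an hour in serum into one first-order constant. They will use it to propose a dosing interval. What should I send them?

That half-hour percentage builds up in two stages. About a fifth of the drug will be free on thawing because of the polysorbate 20, and more then seeps from vesicles whose early release has been roughly halved by freezing. A single constant would blend these, missing the immediate dose and emptying the simulated liposomes too soon.

I need proper material first: 4:1 sucrose to lipid by weight, thirty minutes with the surfactant, then liquid nitrogen. I won't swap in polysorbate 80, which in bench experience clumps the lipid regardless of sucrose. Right after thawing, I'll measure percent free drug in 50% serum at 37°C at zero and thirty minutes, R0 and R30, alongside unfrozen and surfactant-free frozen controls.

The percentage released from the encapsulated pool is P = 100 × (R30 − R0)/(100 − R0). Assuming first-order release, k = −ln(1 − P/100)/30 per minute. The slowing is established in vitro, so it needs checking in rats before anyone relies on the interval. I'll send R0 as an immediate input and k for the remainder.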